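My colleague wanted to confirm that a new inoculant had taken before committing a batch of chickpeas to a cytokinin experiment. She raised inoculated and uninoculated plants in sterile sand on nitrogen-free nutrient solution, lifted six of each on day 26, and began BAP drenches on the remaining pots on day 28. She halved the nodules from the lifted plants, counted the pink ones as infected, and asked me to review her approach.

Most people would cut the nodules open and look for pink, and that is the right choice for these plants.

Colour becomes unreliable when chickpea roots have been exposed to a cytokinin. After three to four weeks with roughly 5 to 10 micromolar BAP, they can carry pseudonodules with pink centres and peripheral vascular bundles but no rhizobia. Infection then has to be read from cells in stained sections. Her plants were lifted two days before the first drench, so applied cytokinin cannot have produced any of their swellings. Pink has its usual meaning, and she has no need to section this harvest.

The ordinary procedure is enough:

1. Wash each root system gently over a sieve, keeping any detached nodules with the plant they came from.
2. Inspect the uninoculated plants. They should have no nodules. If they are nodulated, investigate stray rhizobia before giving the inoculant credit.
3. Count all nodules on each inoculated plant, and halve them through the centre while they are fresh.
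4. Record pink or red interiors as infected nodules. List white, green and decayed ones separately, since young or ageing nodules may lack the colour.
5. Report how many plants were nodulated, together with the mean and spread of pink nodules per plant. Use the pot as the replicate if plants shared pots.

If the inoculated plants consistently carry pink nodules and the uninoculated roots are bare, she can conclude that the inoculant has taken. That conclusion concerns nodulation, and a claim about how much nitrogen was fixed would need a separate measurement.

I would accept her scoring as it stands. This approval covers the day 26 harvest, as the drenched pots will have a different treatment history by the time she lifts them.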